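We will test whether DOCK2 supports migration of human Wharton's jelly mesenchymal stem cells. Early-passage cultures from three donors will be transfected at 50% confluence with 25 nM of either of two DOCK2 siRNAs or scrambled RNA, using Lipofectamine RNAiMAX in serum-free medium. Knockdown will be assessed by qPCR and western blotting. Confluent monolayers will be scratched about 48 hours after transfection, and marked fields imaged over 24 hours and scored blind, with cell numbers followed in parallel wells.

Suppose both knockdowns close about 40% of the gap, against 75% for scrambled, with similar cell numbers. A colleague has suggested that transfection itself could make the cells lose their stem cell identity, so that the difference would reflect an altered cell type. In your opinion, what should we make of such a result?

Gap closure responds to cell movement, division and survival. Similar cell numbers make the last two poor explanations for a nearly twofold difference, leaving slower movement.

Transfection could stress the cells or shift their phenotype, but the scrambled cultures receive the same lipid, RNA dose and serum withdrawal. If the procedure were responsible and DOCK2 irrelevant, all three groups would close similarly. Substantial differentiation within three days without induction is also unlikely. Any change caused specifically by losing DOCK2 would be part of how it affects migration.

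Off-target silencing deserves consideration because DOCK2 is chiefly expressed in blood cells and may be scarce here. However, two different sequences are unlikely to produce the same defect by accident, and the planned qPCR and western blot will show whether DOCK2 is present and depleted.

Provided those measurements confirm knockdown, 40% closure against 75% is good evidence that DOCK2 supports migration of these cells in the scratch assay, consistent with its role as a Rac activator. Loss of identity caused by transfection itself does not explain the difference.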